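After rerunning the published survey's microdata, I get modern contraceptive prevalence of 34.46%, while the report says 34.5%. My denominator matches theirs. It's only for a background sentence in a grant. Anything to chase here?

No, there is nothing to chase. Your 34.46% rounds to 34.5%, and with the same denominator, you have reproduced the published figure.

Use 34.5% in the grant and cite the report, since that is what a reviewer can look up. Give the survey year and the population it describes, such as married women aged 15 to 49, because prevalence among all women can be quite different.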